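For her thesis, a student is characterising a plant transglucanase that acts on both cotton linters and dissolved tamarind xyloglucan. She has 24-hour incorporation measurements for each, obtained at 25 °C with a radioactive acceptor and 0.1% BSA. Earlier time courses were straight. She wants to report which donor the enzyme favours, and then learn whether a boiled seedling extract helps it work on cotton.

Question 1. Why is dividing her existing rates insufficient, and what should she run first?

Low BSA can leave cotton activity severely underestimated, probably because adsorbed enzyme encounters few chains. Straight time courses do not rule this out. About 3% can raise cotton activity substantially with little change on xyloglucan. Her priority is to assay both at 0, 0.1, 0.5, 1, 3, 5 and 10% (w/v) BSA, with a constant 20 µl per 20 mg of linters. A response unique to cotton indicates a surface effect, and a response on both suggests stabilisation.

Question 2. How can she test the explanation and choose a ratio?

She should put enzyme on linters at every BSA level, without acceptor, and keep them humid overnight. After eluting in buffer for about six hours, she assays the eluates on xyloglucan. Recovery equals eluate activity divided by the activity of enzyme taken through the same steps without cotton. If recovery grows with BSA, adsorption is supported, though not proven. She then compares donors at the lowest level giving nearly maximal cotton activity and reports that level. A ratio still drifting with BSA cannot show preference.

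Question 3. What else must she control before drawing conclusions?

She should titrate and report both untreated linters and linters pretreated with 6 M NaOH, because accessibility can change activity roughly tenfold. Hemicellulose coatings can remove half or more of the activity, even when they are poor substrates. She must also fix and state the temperature, since the optimum on cellulose can be warmer. The extract should be tested on top of high BSA, or its protein might merely block adsorption and resemble an activator.

These expectations rest on one enzyme, so her own measurements must set the dose and gain. Her final ratio will establish neither intrinsic specificity nor cellulose's share in living walls.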